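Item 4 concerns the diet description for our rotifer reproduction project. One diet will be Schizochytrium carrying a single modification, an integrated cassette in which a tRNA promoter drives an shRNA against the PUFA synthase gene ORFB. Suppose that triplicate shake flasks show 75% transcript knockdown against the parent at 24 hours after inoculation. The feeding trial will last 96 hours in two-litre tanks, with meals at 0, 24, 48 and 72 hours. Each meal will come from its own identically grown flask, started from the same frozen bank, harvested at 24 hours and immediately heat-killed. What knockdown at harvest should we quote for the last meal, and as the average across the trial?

The figure most easily taken on trust is that a measurement at 24 hours still describes a meal served three days into the trial. Silencing can fade in a growing culture. An integrated cassette can be shut down, and cells that recover PUFA synthesis could outgrow those that do not. If the meals were drawn from one ageing or repeatedly passaged culture, the last could differ substantially from the first.

Here, however, every flask starts from the same frozen bank and grows for the same 24 hours. The cells served at 72 hours have had no more generations in which to escape silencing than those served at the start. They are also harvested at the same growth phase, so changes in ORFB expression or tRNA promoter activity with nutrient depletion should affect all four meals equally. Three more days in frozen storage should make no material difference, and ordinary variation between flasks adds scatter without a trend.

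Nor can expression recover in the tanks, because the cells are already dead. Heating and soaking may degrade their RNA and lipids, but that happens after harvest and cannot alter the quantity you are quoting. Transcript knockdown need not produce an equal fall in PUFA content, but your description makes no such claim.

The average is therefore taken over four harvests with the same expected value, and it stays the same even if the meals differ in size.

Quote 75% for the last meal and 75% as the trial average. Describe the diet as having approximately 75% ORFB transcript knockdown relative to the parent at harvest, as determined in triplicate 24-hour flasks grown identically to the feed cultures. I am confident that this applies to all four meals.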